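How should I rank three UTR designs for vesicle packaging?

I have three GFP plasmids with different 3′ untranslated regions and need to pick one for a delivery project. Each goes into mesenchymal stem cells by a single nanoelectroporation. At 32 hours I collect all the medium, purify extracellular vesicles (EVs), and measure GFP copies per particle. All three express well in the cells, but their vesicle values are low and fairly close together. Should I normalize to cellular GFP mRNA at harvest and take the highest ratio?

Find out when each construct is being loaded before you rank them. After poration, vesicle mRNA can peak at around 8 hours, with no obvious delay behind cellular mRNA, and then drop fast. Particle release peaks at around 12 hours and stays elevated for hours more. Your samples may therefore mix a short burst of loaded EVs with many poorly loaded ones, making the ranking depend partly on late secretion.

Dividing by cellular mRNA at 32 hours won't repair that. The cells can remain full of transcript after most loading has ended.

Here is what I would do.

1. Porate independent replicates of each design, and carry buffer-only porations and untreated cultures alongside them. These show how much release comes from the pulse itself.
2. Starting at poration, take off and replace the medium every 4 hours until hour 32.
3. Recover small EVs from every sample by size exclusion and count total particles, N.
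4. Treat the RNA with DNase and obtain total GFP copies, M, from a synthetic mRNA standard curve. If the early values look suspiciously high, check reactions without reverse transcriptase before blaming plasmid.
5. Plot M, N and M/N for each design. Then compute cumulative copies, ΣM, and pooled loading, ΣM/ΣN, for every stopping time.
6. Cut off collection where particles keep accumulating but copies barely do. Compare designs over a common window if their curves agree. If their timing differs, also compare each at the window you would use in production.
7. Rank on pooled loading and yield, then check that the leading pools contain full-length mRNA and make recipient cells produce GFP.

I'd pencil in 0–16 hours and also examine 0–8 and 0–12. The evidence for those times is limited, and different cargoes may shift them. Your designs could still tie, but you would then be comparing preparations worth using.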